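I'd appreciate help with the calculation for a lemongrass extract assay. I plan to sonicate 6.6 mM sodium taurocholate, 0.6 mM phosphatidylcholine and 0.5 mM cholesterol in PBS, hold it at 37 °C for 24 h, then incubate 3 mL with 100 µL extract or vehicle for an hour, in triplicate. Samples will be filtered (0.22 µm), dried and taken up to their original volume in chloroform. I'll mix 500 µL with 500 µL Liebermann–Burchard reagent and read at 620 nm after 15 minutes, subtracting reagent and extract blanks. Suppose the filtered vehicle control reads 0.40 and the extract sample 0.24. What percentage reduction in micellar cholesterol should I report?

The ratio of the readings gives the fraction of cholesterol remaining in the filtrate, provided that the corrected colour is proportional to cholesterol. Both samples undergo the same dilution, drying and reconstitution, so those factors cancel. Micelles pass through a 0.22 µm filter, while precipitated cholesterol is largely retained.

One concern is that taurocholate, present in roughly thirteenfold molar excess, could contribute colour that a reagent blank would miss. However, the strong blue-green Liebermann–Burchard response is characteristic of unsaturated sterols such as cholesterol. Taurocholate has a saturated steroid nucleus, responds poorly at 620 nm under ordinary conditions and dissolves poorly in chloroform. Even a shared background of 0.02 from the micelle components would only move the result from 40% to about 42%.

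Lemongrass also contains pigments and phytosterols. The extract blank accounts for their colour if processed like the samples, although micelles could carry extra plant sterol through the filter and make the reduction look smaller. Each tube contains about 580 µg of cholesterol. As a rough illustration, 1 mg of extract containing 1% sterol would add just 10 µg, equivalent to under 2% of that amount. A serious bias would require a very concentrated or sterol-rich extract, and nothing given suggests one.

Taking 0.40 and 0.24 as the blank-corrected readings, the reduction is (0.40 − 0.24) / 0.40 × 100 = 40%. The figure to report is a 40% reduction in micellar cholesterol relative to the filtered vehicle control, with the extract concentration and the spread of the triplicates.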